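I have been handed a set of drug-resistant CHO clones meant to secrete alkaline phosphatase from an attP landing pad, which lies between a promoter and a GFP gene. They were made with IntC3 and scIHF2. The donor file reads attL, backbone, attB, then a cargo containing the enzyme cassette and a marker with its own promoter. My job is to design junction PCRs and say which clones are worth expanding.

A quick screen for attP × attB junctions could make me label targeted clones as failures. With attL on the same donor, IntC3 favors attL and brings the backbone along. That is known only from narrow evidence in human cells, so for hamster cells it is my starting guess and needs testing.

Opening the circle at attL, I get promoter, attP, backbone, intact attB, cargo, attL, GFP. I need four short junction reactions to separate three outcomes:

- Promoter-to-backbone plus cargo-to-GFP indicates whole-plasmid entry through attL.
- Promoter-to-cargo plus backbone-to-GFP indicates whole-plasmid entry through attB.
- Promoter-to-cargo plus cargo-to-GFP indicates a circle that had shed its backbone.

I will run all four on every clone, since surviving the drug does not reveal the route. Then I will subclone positives, sequence both joins, check internal order by PCR, and count copies with a Southern fragment reaching into hamster DNA.

If all n independent targeted clones agree, the one-sided 95% lower bound on that route's share of recovered insertions is 0.05^(1/n). I will report that bound with my recommendations.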